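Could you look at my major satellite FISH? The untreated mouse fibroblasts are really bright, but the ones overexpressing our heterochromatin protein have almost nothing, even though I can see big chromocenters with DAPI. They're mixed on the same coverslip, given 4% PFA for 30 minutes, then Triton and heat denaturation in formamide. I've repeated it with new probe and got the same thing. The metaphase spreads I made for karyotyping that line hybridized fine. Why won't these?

My best bet is that your protein packs the satellite so densely that, once crosslinked by PFA, it won't denature or admit probe. The bright neighbours clear the probe and hybridization, while the spreads, where methanol and acetic acid strip much of the protein, show that the repeats are there.

Fix for just 10 minutes, then give 0.5% Triton for 15 minutes, 20% glycerol for an hour, four freeze-thaw cycles in liquid nitrogen and 0.1 M HCl for 5 to 10 minutes. Leave overnight in 50% formamide/2x SSC, then compare denaturation at 80 and 85 °C for five minutes. Keep mixing the cells, since that is an excellent control.

Fixation that suits untreated cells may still be too strong for the overexpressers, so also try 1%, 0.3% and 0.1% PFA for the same time. Fibroblasts may not tolerate the low end, so choose one concentration that gives reliable signal and preserves nuclear shape in both populations.

If they stay dark, add 0.005% pepsin in 10 mM HCl at 37 °C for 2 to 5 minutes, or loosen the crosslinks in 10 mM citrate, pH 6, at 90 °C for 10 minutes. These treatments can destroy fluorescent tags, so photograph expressing cells first on gridded coverslips.

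Alongside, fix one coverslip in 3:1 methanol/acetic acid. Bright interphase chromocenters there would point firmly to crosslinking, and give you a fallback if you can accept flattened nuclei.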